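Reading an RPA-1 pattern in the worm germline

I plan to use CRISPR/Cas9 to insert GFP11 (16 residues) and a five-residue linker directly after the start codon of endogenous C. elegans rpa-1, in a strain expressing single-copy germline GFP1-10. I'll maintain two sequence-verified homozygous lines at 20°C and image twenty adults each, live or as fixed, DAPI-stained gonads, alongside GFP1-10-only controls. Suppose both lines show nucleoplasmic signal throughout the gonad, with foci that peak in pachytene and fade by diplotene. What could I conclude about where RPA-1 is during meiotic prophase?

The natural reading is that RPA-1 is nucleoplasmic throughout prophase and gathers transiently at foci, most likely recombination intermediates. This would mislead if the tag, with GFP1-10 bound, disabled the protein. However, RPA-1 is essential for germline replication and repair, and every copy in your homozygotes is tagged. A serious defect would cause sterility or dead embryos, whereas your lines propagate, and stalled repair would tend to leave foci that persist instead of clearing. The reading therefore holds. With the signal absent from GFP1-10-only controls, you can conclude that RPA-1 is in the nucleoplasm throughout meiotic prophase, concentrates in foci that peak in pachytene, and largely leaves them by diplotene.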